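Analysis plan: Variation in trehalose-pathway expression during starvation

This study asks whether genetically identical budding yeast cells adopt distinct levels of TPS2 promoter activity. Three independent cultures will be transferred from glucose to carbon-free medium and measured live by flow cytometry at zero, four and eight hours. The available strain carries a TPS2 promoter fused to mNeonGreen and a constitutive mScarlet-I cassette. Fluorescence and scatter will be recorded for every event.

Carbon withdrawal drives a fraction of cells acidic enough to dim mNeonGreen but spare mScarlet-I, despite similar commonly cited pKa values. Their ratio could therefore show two states where expression has one.

We will instead build and validate a TPS2-driven mScarlet-I reporter. The primary outcome will be red height divided by forward-scatter height in unbudded singlets. Constitutive controls for each fluorophore will undergo identical starvation. We will interpret reporter subpopulations only if control red correlates with scatter and remains unimodal after normalization. A split seen only in green will not count as evidence.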